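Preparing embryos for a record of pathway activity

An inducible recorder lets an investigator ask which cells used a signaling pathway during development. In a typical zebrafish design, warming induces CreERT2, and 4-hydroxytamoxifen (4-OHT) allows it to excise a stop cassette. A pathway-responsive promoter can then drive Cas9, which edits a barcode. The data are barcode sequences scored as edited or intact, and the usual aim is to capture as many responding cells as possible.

High coverage depends chiefly on repeating mild heat pulses many times while the drug remains present. The permanence of excision makes a few shocks seem adequate, but each probably reaches few cells. One shock marks roughly one barcode in five, and three well-separated shocks do little more. The following schedule can mark roughly four in five, ordinarily without added mortality.

1. Warm embryos to 37°C for 35 minutes at 8 hours post-fertilization (hpf).
2. Hold them overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hpf, distribute them one per PCR tube in 100 µl of 10 µM 4-OHT.
4. Alternate 25 minutes at 37°C with 45 minutes at 28.5°C for 16 thermocycler cycles. Leave the lid unheated and replace the drug after four cycles.
5. Around 48 hpf, transfer them to dishes of drug for four hours, then wash.

The price is larger deletions, some of which prevent mapping. A single pulse remains preferable for sparse labeling. Because the schedule has had little validation, each new line needs a sequencing and survival comparison against singly shocked siblings.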